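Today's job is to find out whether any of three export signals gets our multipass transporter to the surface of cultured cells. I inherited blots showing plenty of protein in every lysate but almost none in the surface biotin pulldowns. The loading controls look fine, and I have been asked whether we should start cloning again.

I can't call these failures yet, because surface protein without accessible lysines also gives faint pulldowns. I'll check each construct's model for exposed extracellular lysines and test whether a known surface-localized version labels well above an ER-retained one. Unless both checks pass, I'll image mCherry fusions with EGFP-CAAX by confocal microscopy. Per cell, I'll divide marker intensity where both channels exceed threshold by all above-threshold marker intensity, trusting only large differences. If plasma membrane fractionation also puts a construct above the retained control, I'll keep it despite its faint pulldown.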